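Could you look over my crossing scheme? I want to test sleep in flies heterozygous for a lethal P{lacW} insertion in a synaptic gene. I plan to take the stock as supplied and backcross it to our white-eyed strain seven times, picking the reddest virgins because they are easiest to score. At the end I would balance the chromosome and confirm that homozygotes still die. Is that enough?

Picking the reddest virgins is the step that worries me. A mini-white stock can carry a second, darker insertion that separates during backcrossing, so you could select your allele away. That insertion can be homozygous lethal too, and would then pass your final check. How often stocks carry one is unknown, and paler isn't necessarily right. Maintain every shade among same-age females as its own line. Run single-fly PCR with one primer in P{lacW} and one in the flanking gene, plus transposon-internal and genomic controls. Measure sleep in the line with the junction product.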